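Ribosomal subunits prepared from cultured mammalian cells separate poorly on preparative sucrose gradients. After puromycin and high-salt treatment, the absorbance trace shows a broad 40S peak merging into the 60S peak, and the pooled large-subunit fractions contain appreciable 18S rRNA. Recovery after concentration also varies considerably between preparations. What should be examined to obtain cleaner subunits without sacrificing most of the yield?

Examine gradient loading first, since overloading or a deep sample layer readily merges the peaks. Run a quarter of the usual load alongside a normal one. For an SW 28 or SW 32 tube, start with 30 to 50 A260 units in no more than 0.5 mL on a linear 10 to 30% gradient, at about 20,000 rpm for 16 hours at 4 °C. If the peaks are sharp but close, spin longer.

If the lighter load does not help, suspect incomplete dissociation or reassociation. Resuspend the ribosomes thoroughly, treat with 1 to 2 mM neutralised puromycin in 500 mM KCl and 2 to 4 mM magnesium for 15 minutes on ice and 10 to 15 at 37 °C, then clarify. Keep that salt in the gradient and omit cycloheximide throughout. Too much magnesium preserves 80S, while too little unfolds subunits. Check rRNA across the fractions, because smearing indicates nuclease damage, whereas intact 18S beneath the 60S peak suggests overlap or 40S dimers.

Pool narrowly and rerun only the overlap fractions to preserve yield.

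For recovery, measure A260 at each step. Pelleting from sucrose is often incomplete, so dilute first, or use prerinsed 100 kDa centrifugal filters in short spins with mixing. Exchange into about 100 mM KCl, 2.5 mM magnesium and 250 mM sucrose, buffered and with DTT, before snap freezing.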